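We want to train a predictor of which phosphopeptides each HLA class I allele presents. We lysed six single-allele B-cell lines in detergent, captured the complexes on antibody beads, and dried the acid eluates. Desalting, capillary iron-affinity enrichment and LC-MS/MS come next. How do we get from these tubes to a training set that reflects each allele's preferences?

A predictor learns whatever survives preparation. Roughly, signal = amount presented × cleanup recovery × enrichment recovery × ionization efficiency, so work through those factors.

C18 retains hydrophobic material. Polar peptides can wash away, lowering recovery, while detergents and polymers carry over, lowering ionization. Restricting acetonitrile to exclude β2-microglobulin also discards late-eluting peptides. Your model would mistake these losses for biology. Retaining by polarity addresses them, which leads to hydrophilic interaction chromatography (HILIC).

Enrichment requires an open capillary and available iron. DNA can block the first and carboxylates compete for the second, so digest the DNA and esterify the carboxylates.

1. Incubate each eluate for one hour at 37 °C with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8), 2 mM MgCl₂. Histones may remain. Add phosphopeptide standards and dry.
2. Pack 10 µL polyhydroxyethyl aspartamide (12–20 µm, 200 Å) over glass fiber in a tip at 350 × g.
3. Rinse with 100 µL each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent.
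4. Dissolve peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, load, and wash with 100 µL binding solvent.
5. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.
6. Dry, then dry twice from methanol. In a hood, react with 80 µL anhydrous 3 M methanolic HCl for only 15 minutes to limit side products. Dry and repeat.
7. Load onto Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid.

Search with +14.0157 Da on Asp, Glu and C-termini, and check the standards before training. Evidence for HILIC's advantage is unreplicated and concerns total HLA peptides, so compare cleanups on one split eluate.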